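Seizures can begin weeks after a mouse's dentate gyrus is injected with a vector for a sensitive calcium indicator. At high expression, the indicator makes the neurons it reports on more excitable, possibly by buffering calcium, and occasional checks can miss the trouble.

An antibody that marks secretion sites on live endothelial cells also holds the secreted protein there. Alongside an actin-disrupting drug, it promotes fusion between granules, which neither does much alone. Both reagents take part in the process they are meant to observe.

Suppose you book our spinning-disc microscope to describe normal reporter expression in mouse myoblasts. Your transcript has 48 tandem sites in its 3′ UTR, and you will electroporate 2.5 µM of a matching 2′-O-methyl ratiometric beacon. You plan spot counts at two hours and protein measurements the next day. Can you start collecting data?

We recommend a pilot. Your beacon, like the indicator and antibody, touches its target while that target is working. In a human fibrosarcoma line with a 96-site reporter, 1.6 µM or more raises mRNA and protein by 24 hours, probably by stabilising the RNA. A hamster ovary line is unaffected. Your cells and shorter array are untested, so we can only suspect that your "normal" would read high.

Detection in the fibrosarcoma line plateaus below the perturbing dose, with 0.4–0.8 µM sufficient. Look for your own window by titrating from 0.05 to 5 µM against coding-region single-molecule FISH at five hours. Run RT-qPCR and flow cytometry separately, at two and 24 hours, including cells electroporated without beacon. Book your main sessions at the lowest plateau dose that leaves both measures unchanged.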